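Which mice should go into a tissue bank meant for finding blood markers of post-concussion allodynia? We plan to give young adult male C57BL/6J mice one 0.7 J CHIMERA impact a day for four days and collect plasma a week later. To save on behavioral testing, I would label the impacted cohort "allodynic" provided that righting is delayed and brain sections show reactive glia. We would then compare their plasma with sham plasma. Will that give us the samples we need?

It could give you a bank of injured mice with nearly normal facial sensitivity. Impacts over bregma lower periorbital thresholds by roughly 0.8 g at six days, but identical impacts about 5 mm forward leave them near sham. Both delay righting by close to a minute, and both raise glial markers, although the glial response is stronger at bregma. Either cohort could pass your criteria, and you might then chase "allodynia markers" in animals without the phenotype.

Control placement first. Under isoflurane, position the head by external landmarks, center each midline impact over bregma, and ink the piston to confirm the contact point. Give shams the same anesthesia. Six days after the last impact, have someone blind to group measure periorbital von Frey thresholds, then collect plasma the next day. Keep each animal's threshold and contact record with its sample. Substituting Egr1 mRNA in the trigeminal ganglion will not save you this work, because it reports injury and is not a pain test.

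Label the cohort allodynic only when its thresholds are below sham.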